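Anyone using a mouse "kidney driver" expects gene deletion to stay in the kidney. With γGT-Cre it can also occur in the spine, which routine validation omits. Vertebral defects that possibly originate there may then be attributed to renal disease.

The fly airway reporter breathless also exceeds its job description. It labels several other embryonic tissues, so cells sorted by its brightness give a blended expression profile. Neither tool confines itself to the tissue for which it is known.

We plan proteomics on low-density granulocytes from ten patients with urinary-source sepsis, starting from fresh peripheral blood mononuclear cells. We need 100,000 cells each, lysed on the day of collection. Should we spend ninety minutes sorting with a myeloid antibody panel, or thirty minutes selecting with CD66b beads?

The faster option equates carrying a marker with belonging to a lineage, although disease can change who carries it. Any additional carriers would be our equivalent of the spine or the stray fly tissues, and their proteins would be reported as granulocyte proteins. Here, though, the marker need not be replaced, because a second antibody can resolve the mixture.

Choose the sort. In sepsis, CD66b beads can take both CD66b-high granulocytes and CD66b-low CD14⁺CD15⁻ monocytic cells while showing excellent CD66b purity. CD14 is therefore essential in the panel. Display it against CD66b on live singlets, divide low from high using the observed populations, and collect CD66b-high CD14⁻ cells. Reanalyse an aliquot from each patient before lysis.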